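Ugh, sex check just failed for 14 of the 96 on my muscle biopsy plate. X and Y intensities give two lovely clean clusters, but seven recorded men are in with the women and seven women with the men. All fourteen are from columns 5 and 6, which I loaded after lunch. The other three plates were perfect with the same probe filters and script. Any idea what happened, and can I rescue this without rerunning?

You most likely swapped columns 5 and 6, and if you can confirm that, relabelling will rescue them. Clean clusters argue against mixed or poor DNA. Two columns hold 16 samples, so a swap involving seven opposite-sex pairs and one same-sex pair gives exactly your result. That means the two that passed are probably mislabelled too.

Write out recorded and predicted sex for all 16 wells. A straight swap predicts that A5 matches the record for A6, and so on, with both passes in the same row. If that doesn't fit, try each column reversed from A to H, as with backwards strips, then the whole block rotated so that A5 becomes H6. Check the sample sheet as well, since misassigned chip barcodes or positions can look just like a pipetting slip.

Sex alone may fit several arrangements, especially if you alternated men and women, so confirm with the array's SNP probes (65 on 450K, 59 on EPIC v1). Extract them from the raw data with minfi's getSnpBeta and match them to any existing genotypes, RNA-seq or other biopsies from the same people. Include columns 7 to 12 if you also loaded those after lunch. If you have no reference, type 15 to 20 of the most informative SNPs in the original DNA tubes, avoiding the loading plate because it may carry the same swap. Methylation age from a muscle clock such as MEAT is useful support where ages differ widely.

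Once the identities match, correct the sample sheet, keeping the original and a note of the evidence. Leave chip and position attached to the arrays as they were actually run, then repeat the sex check and any normalisation that used sex or phenotype. If you can't establish identity, drop or rerun all 16 and keep the other 80. If you relabel on the layout evidence alone, report that and check that your results hold without those columns.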